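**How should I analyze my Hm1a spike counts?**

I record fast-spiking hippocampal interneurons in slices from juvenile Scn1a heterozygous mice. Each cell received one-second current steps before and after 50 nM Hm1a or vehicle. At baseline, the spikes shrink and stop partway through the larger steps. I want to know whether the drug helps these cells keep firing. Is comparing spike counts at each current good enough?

**Best answer:** Traces like yours arise when sodium channels inactivate during prolonged depolarization until too few remain available to support another spike. Cells short of functional NaV1.1 have less reserve, and slowing inactivation may keep them going.

Step counts can mislead when cells already sustain their firing and you want to know whether an activator affects them at all. Their rates may stay flat even as synaptic input becomes more effective. That calls for a fixed synaptic stimulus set to about 50% spike probability.

Your cells, however, stop firing partway through the step, and that failure is what you hope to reverse. Your protocol measures it directly, so go ahead.

Plot count against current for each cell before and after treatment, using one spike detection criterion throughout. Compare the within-cell changes between Hm1a and vehicle, accounting for cells from the same mouse. Confirm that baseline voltage and access resistance stayed stable. More spikes, continuing later into the steps that previously failed, would support a rescue of sustained firing.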